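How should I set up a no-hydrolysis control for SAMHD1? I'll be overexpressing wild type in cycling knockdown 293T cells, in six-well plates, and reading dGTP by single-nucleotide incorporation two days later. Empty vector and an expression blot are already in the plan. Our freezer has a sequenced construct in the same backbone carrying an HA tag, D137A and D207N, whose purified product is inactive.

Best answer: Carrying an "inactive" label from the test tube into overexpressing cells can be risky, because a large amount of a sluggish enzyme may do appreciable work. With SAMHD1, the allosteric change D137A on its own can leave dNTPs somewhere between empty vector and wild type, which would make hydrolysis look less important than it is. Experience differs among groups, so people with that single mutant should test it.

But abundance can only compensate for poor activation if there is a working active site to activate. Your construct also has D207N, which breaks the catalytic site itself and is the very change one would choose for a null.

So use the plasmid you have. Transfect it beside wild type and empty vector, run your planned blot, and treat it as the no-hydrolysis control.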